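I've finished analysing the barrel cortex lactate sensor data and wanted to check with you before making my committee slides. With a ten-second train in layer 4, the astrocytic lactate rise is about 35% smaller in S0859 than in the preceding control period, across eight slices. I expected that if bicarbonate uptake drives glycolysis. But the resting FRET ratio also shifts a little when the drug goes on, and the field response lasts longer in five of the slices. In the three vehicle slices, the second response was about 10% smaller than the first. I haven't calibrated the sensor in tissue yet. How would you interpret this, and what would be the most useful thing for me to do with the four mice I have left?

S0859 probably does reduce the signal, by roughly 25 to 30% after allowing for rundown, but you can't yet attribute that to bicarbonate uptake. It also inhibits monocarboxylate transporters, and the resting shift could reflect lactate accumulation or the sensor's pH sensitivity. A higher baseline alone could compress the response. The longer field response suggests disinhibition, and S0859 can block GABA-A responses at 50 µM, though its potency in slices is uncertain.

I'd use the mice this way:

1. Interleave vehicle and drug slices from all four, with identical timing, and report results by animal.
2. End each recording with pyruvate (about 10 mM) to deplete lactate, then saturating lactate, to estimate the sensor's range. Do this after washout, since both need those transporters.
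3. In two mice, prioritise 1 to 2 mM lactate pulses in TTX, with and without S0859. Slower entry would implicate lactate transport. Check how a small imposed pH change affects the ratio too.
4. In the other two, replace the train with a rise to about 12 mM potassium in TTX and gabazine. Suppression that persists argues against a network or GABA-A explanation. In spare slices, see whether gabazine alone, titrated to prolong the field similarly, also shrinks the train response.

Before making slides, check whether the reduction tracks the baseline shift or field prolongation. I'd title the slide "S0859 reduces the evoked astrocytic lactate sensor response", show the vehicle data alongside, note that effects on lactate transport and GABA-A receptors aren't yet excluded, and propose astrocytic NBCe1 deletion as the decisive test.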